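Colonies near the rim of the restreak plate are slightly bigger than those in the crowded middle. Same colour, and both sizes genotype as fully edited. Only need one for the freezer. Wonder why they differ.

This is almost certainly just crowding. Colonies near the rim have fewer neighbours, so each gets more nutrients and, if they're photosynthetic, more light and CO2. The edge may also differ a little in moisture or temperature. Since size follows position, the colour matches and both kinds are fully edited, I have no reason to suspect a genetic difference or hold up the freezing.

- I'll pick a well-isolated colony that is typical of its neighbours, preferably one I've already genotyped. A rim colony is fine and is easier to pick cleanly.
- I'll grow it to a healthy mid to late exponential culture and repeat the PCR on that, so the result describes what actually goes into the freezer.
- I'll freeze two or three vials at −80 °C with the usual cryoprotectant for the strain, then check that one revives before throwing out the plate. That way, one clone still gives me a backup.

The only thing that would change my mind is seeing distinctly large and small colonies side by side with equal room to grow. In that case I'd restreak one of each at low density on the same plate, and keep both if the difference persisted, since the larger could carry a suppressor. A gentle size gradient from middle to rim doesn't call for that.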